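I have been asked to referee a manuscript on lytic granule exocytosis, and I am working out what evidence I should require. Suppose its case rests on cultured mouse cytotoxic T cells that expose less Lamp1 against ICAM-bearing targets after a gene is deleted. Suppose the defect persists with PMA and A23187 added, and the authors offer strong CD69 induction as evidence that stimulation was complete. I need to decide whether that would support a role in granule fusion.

CD69 is the detail that stops me. These drugs induce it strongly in such cells while eliciting only modest Lamp1, so it cannot certify a full degranulation stimulus. Robust release against these targets still requires antigen and LFA-1, and weak attachment could survive the attempted rescue.

Since laboratories get different results here, I want the authors' own comparison of drugs alone with drugs plus targets in control cells. Near-maximal Lamp1 from drugs alone would support a granule defect. If targets add substantially more, I will request conjugate counts, with LFA-1 blockade as a reference, before accepting the claim.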